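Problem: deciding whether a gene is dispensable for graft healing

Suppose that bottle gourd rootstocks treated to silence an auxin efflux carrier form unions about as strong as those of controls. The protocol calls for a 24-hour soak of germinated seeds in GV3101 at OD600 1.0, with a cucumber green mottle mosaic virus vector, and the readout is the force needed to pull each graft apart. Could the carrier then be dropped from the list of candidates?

Likely cause: Most rootstocks may never have been silenced. OD600 1.0 suits cotyledon injection, but in this soak it bleaches only about 25% of seedlings with the phytoene desaturase (PDS) marker, whereas 0.4 bleaches about 90%. If just a quarter of the rootstocks respond, the group average shows just a quarter of the effect.

Check: Measure the carrier's transcript in individual rootstocks near the union, and count bleached plants in any PDS controls.

Remedy: Resist adding more bacteria. Repeat with every construct at 0.4 in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Use about 40 ml per 9 cm dish, with the 1–4 cm radicles partly above the liquid. Soak for 24 hours in the dark at 20–23°C, blot and sow. Include PDS and empty-vector groups.

Interpretation: Knockdown is partial, so even a well-silenced group with normal unions cannot prove the gene dispensable. Keep the carrier on the list until you have repeated the pull test at 0.4 with confirmed knockdown.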